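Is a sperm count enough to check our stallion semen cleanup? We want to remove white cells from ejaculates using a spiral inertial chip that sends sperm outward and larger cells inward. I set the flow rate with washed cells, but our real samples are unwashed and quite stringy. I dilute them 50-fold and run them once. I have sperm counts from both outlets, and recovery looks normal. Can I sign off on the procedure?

Not yet, because sperm can focus normally while the separation fails. In viscous, unwashed semen, leukocyte-sized particles can shift to the sperm outlet even at your dilution, so most may still be in your product.

Spike a test aliquot with fluorescent 10-µm beads and keep your flow rate. Discard the inner output and feed the outer output back in, starting with four passes. Expect little removal from the first one or two. They mainly condition the fluid, apparently by breaking up or discarding gel-like material that displaces large particles from the inner wall. Later passes do the purifying.

Count beads and sperm each time, and image the channel to see whether the beads return inward. Stop when purity meets your target. If they never return, dilute further or prewash. Each pass roughly halves the volume, so check that a sixteenth of your starting volume exceeds the dead volume.

The gel explanation is unconfirmed, and stallion samples may behave differently. Verify removal with real equine leukocytes on your chip before signing off.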